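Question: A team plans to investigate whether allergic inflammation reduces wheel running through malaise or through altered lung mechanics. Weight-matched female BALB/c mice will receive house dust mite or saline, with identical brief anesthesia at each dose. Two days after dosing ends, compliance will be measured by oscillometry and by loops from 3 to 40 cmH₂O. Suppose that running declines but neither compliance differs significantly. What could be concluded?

Model answer: Repeated anesthesia might affect running, but both groups receive it equally.

The weakness lies in eliminating an explanation with two tests that share a starting condition. If that condition conceals a difference, both tests will miss it, and their agreement will look like independent confirmation.

Both maneuvers here begin with air in the lung at a set pressure. In this model they show deficits of only about 3% and 6%, whereas a full-range loop from degassed lungs shows about 35%. The probable reason is that degassing equalizes starting air volume, which setting a pressure does not. The team might thus blame malaise while overlooking a large mechanical change.

They could conclude that exposure reduces running and that these two maneuvers detected no difference. They could not conclude that compliance is normal. For that question, they should finish with a terminal full-range loop under deep anesthesia: about five minutes on pure oxygen, five with the airway occluded, slow inflation to 40 cmH₂O, and deflation to −10. A reduced deflation slope at around 3–7 cmH₂O would keep mechanics among the candidate explanations, though it would not prove that this is why the mice run less.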